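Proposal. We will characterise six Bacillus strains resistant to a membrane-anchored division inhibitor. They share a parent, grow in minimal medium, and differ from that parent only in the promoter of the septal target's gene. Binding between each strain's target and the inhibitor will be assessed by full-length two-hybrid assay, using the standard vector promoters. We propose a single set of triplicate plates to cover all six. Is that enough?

Review. Using a whole-protein reporter to vouch for binding in resistant strains would normally give me pause. For unknown reasons, its colour can stay the same when a substitution in the target's transmembrane helix has abolished recruitment to the septum, so that lost binding is mistaken for hyperactivity.

That error requires an altered protein whose defect the assay can miss. These strains differ only in a promoter, and all encode the parental target and inhibitor. Cloning from each would give the same pair of plasmids six times.

The single set is enough. Run the full-length pair from three independent transformants with the usual positive and empty-vector controls, and report the result as applying to the protein pair that all six strains share.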